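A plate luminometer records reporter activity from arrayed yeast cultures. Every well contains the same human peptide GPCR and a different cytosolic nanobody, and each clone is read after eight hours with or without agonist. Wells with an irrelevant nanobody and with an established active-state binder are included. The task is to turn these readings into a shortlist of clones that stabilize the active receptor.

Below saturation, light scales roughly with surface receptor number times signaling per receptor. Dividing by the control gives:

Output ratio ≈ surface receptor ratio × fraction of signaling retained.

Blocking G protein lowers the second factor, but chaperoning a poorly trafficked receptor can raise the first. Either may win, giving inhibition or twofold to over tenfold enhancement with unchanged basal output. Shortlisting dark wells by default can therefore miss good stabilizers. Calculate the established binder's background-subtracted ratio to control with and without agonist, and follow its direction. Chaperoning rests on correlation, so check surface receptor directly.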